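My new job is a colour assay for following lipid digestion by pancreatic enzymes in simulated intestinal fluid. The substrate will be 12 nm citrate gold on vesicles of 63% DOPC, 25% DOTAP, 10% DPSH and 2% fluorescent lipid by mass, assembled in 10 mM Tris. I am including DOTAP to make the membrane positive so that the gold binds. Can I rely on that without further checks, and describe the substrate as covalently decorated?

Yes, I can rely on it for attachment. Without DOTAP, DOPC vesicles with this much DPSH and anionic dye repel citrate gold, thiols notwithstanding. With it they are positive, and the gold binds. Mine is the very formulation known to work, so I need no trial of unmodified vesicles.

I will extrude through 100 nm pores, put 100 µL of the 3 mg/mL suspension into 220 µL of gold (roughly 1 mM in atoms), and give it 2 h at 350 rpm and room temperature.

The covalent description does need another experiment. Sulfur probably anchors the gold, yet attraction to DOTAP might be enough by itself. I have to see how matching vesicles without DPSH behave before making that claim.

Whether digestion changes the colour is a separate question for assay development. The product stays positive and intestinal fluid contains anionic bile salts, so I want an enzyme-free blank in that fluid.

I will make the substrate as planned, call it "gold-decorated" for now, and prepare the thiol-free batch alongside it.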